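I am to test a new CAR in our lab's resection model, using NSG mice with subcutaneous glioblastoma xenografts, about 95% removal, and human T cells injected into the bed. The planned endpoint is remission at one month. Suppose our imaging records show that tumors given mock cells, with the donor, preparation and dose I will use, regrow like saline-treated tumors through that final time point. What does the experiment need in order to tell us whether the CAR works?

My first thought is whether the control leaves anything for the CAR to improve on. After near-total removal of subcutaneous U87-derived tumors in NSG mice, local unexpanded T cells clear most or all remnants with no CAR at all, and even expanded controls clear about half. In that circumstance, with an mRNA CAR, I would start with expanded cells on days 0 and 5 and lean on tumor burden during days 2–8.

The way to find out whether a particular model behaves like that is to compare mock cells with saline, using the intended donor, preparation and dose, all the way to the planned endpoint. Coculture could not tell me, since mock cells can be nearly inert in a dish and still clear tumors in mice. But the records in this case are exactly that animal comparison, and the mock-treated tumors grow back. There is ample room for a CAR benefit to appear, so remission at one month is informative.

My steps are therefore the ordinary ones.

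1. I will make CAR, irrelevant-CAR and mock cells with the donor, preparation and dose that the records cover.
2. I will resect as we normally do, image the remnants, and randomize mice so that residual burden is matched across groups.
3. I will inject locally on our existing schedule, running the controls alongside the CAR group.
4. I will define remission before starting, image regularly, and monitor the animals' health throughout.
5. At one month I will compare the proportion in remission between CAR and control groups, reporting the difference with its confidence interval and noting any relapses.

If remissions are clearly more frequent with the tumor-targeting CAR while control tumors regrow, I can credit the receptor. I have no reason to rebuild the cell process or move the readout earlier, and I am going ahead with the one-month endpoint.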